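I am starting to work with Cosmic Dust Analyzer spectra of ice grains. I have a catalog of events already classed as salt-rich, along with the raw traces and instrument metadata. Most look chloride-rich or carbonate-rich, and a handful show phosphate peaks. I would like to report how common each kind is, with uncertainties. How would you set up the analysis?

Plan on comparing the kinds among impact-triggered spectra only. Other recordings begin when an abundant ion, usually Na⁺, reaches the multiplier, and they lack that line. Cluster peaks keep chloride and carbonate grains in your catalog, whereas phosphate grains apparently fall out. Only about a third of salt-rich spectra are impact-triggered, so using the whole catalog will probably make phosphate's share nearly threefold too low. Selecting strong spectra does not help.

First, look up every event's trigger and calculate the impact-triggered share, f. The chance of all k phosphate events landing there is f^k. Use the binomial tail if only most do.

If chance is a poor explanation, recount each kind among the N impact-triggered entries. Report p = count/N with standard error √[p(1−p)/N], using an exact binomial interval for your handful. Take ratios from these counts too, and quote the whole-catalog phosphate fraction as a low estimate.

This correction rests on few events and assumes that all kinds trigger on impact equally readily. Test the proposed loss by cutting complete traces just after Na⁺ and reclassifying them.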